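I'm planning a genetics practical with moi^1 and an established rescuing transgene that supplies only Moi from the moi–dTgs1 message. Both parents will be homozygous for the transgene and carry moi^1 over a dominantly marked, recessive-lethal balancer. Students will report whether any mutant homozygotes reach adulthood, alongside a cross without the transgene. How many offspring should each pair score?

You are replacing one product of a damaged message that makes two, and such repairs can leave a second defect behind. Indeed, moi^1 lowers dTgs1 by roughly half, so these animals will have slower larval contractions and sometimes unexpanded wings. That misleads when rescued flies are taken to represent normal performance.

Your students are asking only whether the flies live. Moi alone rescues lethality despite the shortage, and an adult with crumpled wings answers that question as well as any other. Keep the cross as planned.

With full survival, a third of the adults should lack the balancer marker. Have each pair score about 60 adults per cross. They should find up to about 20 homozygotes on average with the transgene and none without, which is ample for a yes or no.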